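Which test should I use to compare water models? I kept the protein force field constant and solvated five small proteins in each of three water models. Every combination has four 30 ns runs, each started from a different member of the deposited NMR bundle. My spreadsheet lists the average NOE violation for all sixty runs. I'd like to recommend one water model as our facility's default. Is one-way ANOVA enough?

No. That would treat sixty runs as independent when they represent only five proteins. The spreadsheet also needs rebuilding, because NOEs describe an ensemble, and runs exploring different conformations can each violate bounds that they satisfy together. Handle this as you would a force-field comparison.

1. Expand toward dozens of varied, ligand-free monomers, with at least three runs per combination and matching conditions and windows. Record how each reference was refined, since similar settings may be favored.

2. Merge your equal-length runs restraint by restraint: R = [mean(r^−p)]^(−1/p). Here r is a run's distance, averaged using the same exponent. Choose 3 for windows up to roughly the tumbling time, 6 for much longer windows, or both if uncertain.

3. Sum max(0, R − upper bound) and divide by the full restraint count, making sure pseudoatom corrections enter only once. Your sixty rows become fifteen.

4. Read through the biggest violations. Several on one residue could mean a misassignment large enough to change your recommendation. Apply any defensible fix to all three water models, and present both versions.

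5. For each run, also calculate departures from experiment in J-couplings, backbone and native hydrogen bonds, polar and nonpolar surface area, radius of gyration, secondary structure and size-normalized RMSD. Improving one can worsen another.

6. Fit mixed-effects models with water model fixed, and protein and replicate within protein random. Pooled scores have no replicate term. Power-transform a metric if its residuals are non-Gaussian. Use a likelihood-ratio test between maximum-likelihood fits with and without water model, followed by pairwise comparisons per metric with false discovery rate control.

7. Redo the analysis with each protein, then each replicate, removed. Your existing scores will help you spot unstable runs. Give effect sizes and any disagreements between metrics.

Five proteins may well leave the choice unresolved, since variation between proteins can outweigh the effect you want to measure.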